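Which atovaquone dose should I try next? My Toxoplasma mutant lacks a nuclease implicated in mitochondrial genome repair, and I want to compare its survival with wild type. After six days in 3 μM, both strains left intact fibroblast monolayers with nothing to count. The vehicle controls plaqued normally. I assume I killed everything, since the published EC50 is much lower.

Try waiting longer at the same dose. Repair mutants can survive atovaquone yet grow too slowly to plaque within six days.

Allow 4–5 hours for invasion, then add drug and leave it on. On days 5 and 7, check spare wells for healthy vacuoles, which indicate survivors. Fix both treated strains together around day 12, and separate vehicle plates on days 5–7. Percent survival is 100 × treated plaques / vehicle plaques. Day 12 rests on one lineage, so let your spares confirm the timing.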